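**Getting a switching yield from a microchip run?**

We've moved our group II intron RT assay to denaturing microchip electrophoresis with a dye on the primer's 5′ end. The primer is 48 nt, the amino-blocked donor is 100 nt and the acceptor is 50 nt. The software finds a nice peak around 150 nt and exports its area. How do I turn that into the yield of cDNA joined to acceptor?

**Best answer**

Sequence the longer products and credit only their acceptor-containing share. Even a 150-nt cDNA may lack acceptor: the enzyme can jump to internal sites or the end of another blocked donor, and free primer may start directly at template ends.

Recover matching sizes from a preparative gel and amplify without requiring acceptor sequence. Multiply each area by the fraction of reads with a properly primed, complete donor copy followed by acceptor. Divide their sum by all properly primed, donor-completing signal, including unswitched copies. This weighting is unvalidated, so cross-check a no-acceptor run at 150 nt.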